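A hydroponic grower would naturally assume that manganese leaving the nutrient solution has entered the crop. Yet much of it can go elsewhere, possibly precipitated or oxidised by microbes. Uptake calculated from the solution may be double what the plants contain.

A microscopist might likewise read the glow of fluorescent DNase I as a map of unassembled actin in a nerve cell's growing tip. But the probe also binds filament ends and mitochondria, probably making the centre look richer than it is. In both cases, a measurement with several sources is booked to just one.

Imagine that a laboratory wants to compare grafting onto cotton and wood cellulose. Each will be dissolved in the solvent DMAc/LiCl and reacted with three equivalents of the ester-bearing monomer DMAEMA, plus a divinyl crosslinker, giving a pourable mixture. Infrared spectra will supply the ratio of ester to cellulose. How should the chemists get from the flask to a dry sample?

Like the stain, the spectrometer responds to more than its intended target. It sees chains attached to cellulose, and also specks of crosslinked polymer that, like the missing manganese, never reached the assumed destination. This microgel can make up nine-tenths of the apparent grafting, so the winning cellulose might simply be the one whose flask made more specks.

The microscopist can wash out the target and measure what remains. Washing is no help here, because once water is added, both cellulose and microgel are insoluble. The opportunity comes earlier, while the cellulose is dissolved and the particles, some 30 µm across, are merely suspended. The chemists should dilute each mixture fivefold with DMAc/LiCl, centrifuge at about 1,450 × g for ten minutes, and filter through 10–16 µm sintered glass. They can then precipitate the filtrate in water, soak it for five days with water changes, and vacuum-dry it for measurement.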